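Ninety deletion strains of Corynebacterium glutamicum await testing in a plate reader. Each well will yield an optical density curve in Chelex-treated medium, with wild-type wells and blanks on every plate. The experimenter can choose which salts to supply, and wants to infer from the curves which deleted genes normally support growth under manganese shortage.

Before the plateau, the useful quantity is R = (mutant OD − blank) / (wild-type OD − blank).

As a simple model, let growth depend on a supply S = Mn + a × Fe, where a describes how well iron substitutes. A mutant needing more S than wild type shows R below one only while its need is unmet. Restoring iron raises S and can return R to one. Just 1 µM can do this, so omitting manganese alone may conceal the gene.

We therefore minimize both terms and withhold zinc too. Add only 1 mM MgCl₂ and 100 µM CaCl₂ to Chelex-treated RPMI with 1% casamino acids. Check that wild type grows, preculture overnight in this base, and dilute 1:100 into base, separate 1 µM additions of manganese, iron and zinc, and their combination.

Candidates have low R that manganese raises, regardless of iron rescue. Multiple omissions leave specificity unresolved, so require that calprotectin produce the defect while its manganese-nonbinding variant does not.

Substitution is an untested explanation for masking known from one gene. The iron addition shows whether your strains are affected.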